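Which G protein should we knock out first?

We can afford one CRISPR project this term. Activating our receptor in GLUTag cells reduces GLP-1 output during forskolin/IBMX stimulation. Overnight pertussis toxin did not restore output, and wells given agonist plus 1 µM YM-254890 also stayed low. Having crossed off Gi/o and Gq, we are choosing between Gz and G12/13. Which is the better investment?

Put Gq back on your list before buying guides. YM alone depresses forskolin/IBMX-driven GLP-1 output in these cells. It could have removed your receptor's inhibition and substituted its own, leaving the wells just as low. Dropping to 100 nM will not eliminate this.

Rerun the test using 300 nM phorbol 12-myristate 13-acetate (PMA), whose response YM leaves intact, for two hours in 1 mM glucose. Pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes any agonist calcium signal. Include unstimulated, PMA, and PMA-plus-agonist wells under both vehicle and YM, in receptor-expressing and control cells.

Once you have confirmed that the PMA wells match, calculate 100 × (PMA plus agonist / PMA − 1) for each pretreatment. If YM reproducibly weakens the inhibition, target Gq/11. If inhibition persists despite verified blockade, your other candidates become reasonable.

Inhibition can be modest under PMA. If you lose it, try 50 mM KCl, a less established option. If only forskolin/IBMX reveals it, Gq remains unresolved and deserves the genetic test.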